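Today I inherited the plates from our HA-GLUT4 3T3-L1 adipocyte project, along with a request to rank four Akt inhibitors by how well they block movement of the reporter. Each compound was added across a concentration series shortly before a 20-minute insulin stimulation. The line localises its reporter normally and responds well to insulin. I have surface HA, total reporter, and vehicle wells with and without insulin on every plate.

My first thought is that tagged GLUT4 can miss the effects of gene knockdown despite looking healthy, which would call for a knockdown panel against parental cells. But these plates received only brief drug treatment. Nothing was depleted, and acute Akt inhibition is something such reporters do register. I will go ahead with the usual analysis, scaling surface HA between basal and insulin-treated vehicle wells, checking that total reporter is steady, and fitting concentration-response curves. I will rank the compounds by IC50 for reporter translocation, with confidence intervals.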